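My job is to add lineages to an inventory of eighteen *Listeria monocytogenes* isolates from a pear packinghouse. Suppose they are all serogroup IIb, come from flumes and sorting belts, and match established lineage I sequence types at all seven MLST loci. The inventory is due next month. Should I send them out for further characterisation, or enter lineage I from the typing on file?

IIb from a fruit facility rings a bell. A diagnostic trait can lose its exclusivity among organisms that were never surveyed, and the usual owner then gets counted too often. Lineage III can be frequent in these buildings and can carry ORF2819, so a IIb isolate with an unfamiliar genotype would need placing on a tree.

For that to catch me, though, the serogroup would have to be my only evidence of ancestry. Here every isolate has a complete match to a sequence type whose lineage is known, independently of ORF2819. More work would only place those types again. I will enter lineage I for all eighteen from the existing records.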